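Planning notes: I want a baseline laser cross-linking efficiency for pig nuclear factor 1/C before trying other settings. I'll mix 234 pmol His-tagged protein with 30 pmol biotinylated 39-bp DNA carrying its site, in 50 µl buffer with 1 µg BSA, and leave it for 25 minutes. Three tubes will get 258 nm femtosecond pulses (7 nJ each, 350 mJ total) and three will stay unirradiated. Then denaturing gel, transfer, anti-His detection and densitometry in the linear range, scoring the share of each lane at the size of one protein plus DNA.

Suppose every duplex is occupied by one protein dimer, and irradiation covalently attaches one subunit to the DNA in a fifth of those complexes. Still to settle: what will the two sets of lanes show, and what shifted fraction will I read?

The shifted fraction should be about 2.6% in the irradiated lanes and essentially zero in the controls. All six lanes will have a strong band of free NF1/C monomer, and the three irradiated lanes will also have a faint, slower band of one subunit joined to DNA.

The 30 pmol of duplex holds 30 pmol of dimers, or 60 pmol of subunits, leaving 174 pmol unbound. Attaching one subunit in a fifth of the complexes gives 6 pmol of adduct. The denaturing gel separates all the noncovalent complexes, so the other 228 pmol runs as monomer. Anti-His detects both forms, and with comparable transfer and detection I will read 6/234, or 2.6%.

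Could irradiation make a protein-only species that I would count as adduct? The likeliest candidate is two subunits joined together, but that would run at twice the monomer mass. The DNA adds roughly 12 kDa as a single strand, or 24 kDa if it stays paired, whereas a second subunit adds roughly 50 kDa. A covalent dimer would therefore lie well above the band I am scoring, and monomer fragments would lie below it. Light at 258 nm also favours excitation of the bases. Protein-only products should not appreciably inflate the signal at the adduct position.

The percentage is small because the denominator includes all the protein, most of which has no DNA to bind. Even attaching one subunit in every complex would shift only 30/234, or 12.8%. To get efficiency per complex, I will subtract the control background and multiply the shifted share by 7.8, using an exposure that keeps both bands in the linear range. The baseline for comparing other settings is thus about 2.6% of lane signal, equivalent to 20% of complexes cross-linked.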